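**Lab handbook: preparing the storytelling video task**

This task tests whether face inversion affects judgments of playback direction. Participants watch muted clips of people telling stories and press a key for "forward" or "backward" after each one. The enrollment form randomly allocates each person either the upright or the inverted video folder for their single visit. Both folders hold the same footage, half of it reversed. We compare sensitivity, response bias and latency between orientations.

Shuffling every trial is standard, but it can distort bias and latency when orientations alternate, possibly because upright suggests "forward" and switching distracts. Here each participant sees only one orientation, so proceed normally.

1. Shuffle the whole allocated folder, because playback direction must stay unpredictable.
2. Calculate each person's d′, criterion and mean log latency, to separate sensitivity, preference and speed.
3. Compare orientations with independent-samples tests, because the groups contain different people.
4. Report differences as inversion effects. No extra control for switching is needed, because nobody experiences a switch.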